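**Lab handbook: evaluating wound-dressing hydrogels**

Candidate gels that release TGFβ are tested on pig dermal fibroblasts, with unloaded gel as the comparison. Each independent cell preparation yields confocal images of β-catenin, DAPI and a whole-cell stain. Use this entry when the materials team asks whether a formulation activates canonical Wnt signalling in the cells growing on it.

1. Add secondary-only wells and APC knockdown with a non-targeting control. These establish background and the size of a genuine response.
2. Mask nuclei and whole cells, and subtract one from the other to obtain cytoplasm. You need both compartments because TGFβ can increase β-catenin across the cell, brightening nuclei without switching on Wnt targets.
3. Subtract each compartment's background from its mean, since leftover background flattens differences.
4. **Divide corrected nuclear intensity by corrected cytoplasmic intensity, cell by cell.** This is the essential step, because it cancels a cell-wide proportional gain.
5. Summarise by preparation and pair loaded with unloaded gels, since preparations are the replicates. Show both intensities so that readers can see what moved.
6. Repeat with a perinuclear ring if spreading differs, because flattening can alter cytoplasmic brightness.
7. Record support for activation only when nuclear intensity and ratio rise together. General brightening alone shows accumulation.
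8. Cross-check with AXIN2 or TOP/FOP at equal serum concentrations. Experience differs between groups, and the limited evidence from human cells may not transfer to ours.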